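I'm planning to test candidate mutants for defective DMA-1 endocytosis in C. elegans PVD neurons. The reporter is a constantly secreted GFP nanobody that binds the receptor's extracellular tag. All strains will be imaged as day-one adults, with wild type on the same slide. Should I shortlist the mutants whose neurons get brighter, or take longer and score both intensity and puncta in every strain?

Best answer: Drift between imaging sessions is the usual worry, but your same-slide controls handle it.

I'd think harder about inferring a present state from fluorescence that can persist and relocate. Wherever it ends up, you overcount. A marmoset can have glowing sperm with no detectable transgene in their DNA, possibly because immune cells acquired from a transgenic littermate deposit the protein.

Likewise, green in your neuron needn't mean receptor on its surface. It marks receptor that has been there at some time, and much of it is probably in endosomes. Losing the endocytic adaptor AP-2 actually dims this reporter, so selecting bright neurons could discard your best hits.

Take the second route. First compare summed punctate and diffuse signal in wild type, using RAB-7 to identify late endosomes. Then record total green and puncta per micron for each mutant. Shortlist those in which both decline, and confirm that they still express the receptor and secrete nanobody.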